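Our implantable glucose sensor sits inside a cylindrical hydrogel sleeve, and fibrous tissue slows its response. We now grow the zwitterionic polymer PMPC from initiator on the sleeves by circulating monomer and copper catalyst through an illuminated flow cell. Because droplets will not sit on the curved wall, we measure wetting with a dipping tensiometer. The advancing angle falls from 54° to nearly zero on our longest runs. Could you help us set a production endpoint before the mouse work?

Set the endpoint at about ten repeat units per chain, and enforce it with sacrificial initiator in the reservoir. Running until the tensiometer shows complete wetting favours micrometre layers, which can roughen the sleeve and provoke a much thicker capsule than bare hydrogel would.

Use 500 mM monomer with 50 mM 2-hydroxyethyl 2-bromoisobutyrate, and keep the loop free of oxygen. Follow the disappearance of vinyl NMR signal against an internal standard. Multiplying fractional conversion by the ratio of monomer to free initiator estimates chain length, so this feed levels off near ten.

After thorough washing, check residual copper and verify the graft by surface phosphorus. A good sleeve may still read close to 54°. Take optical profiles of coated and bare sleeves with the same settings and curvature correction, and require no increase in roughness. A severalfold increase calls for a new batch with more free initiator.

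The link to roughness is probable but unproven, and it rests on limited mouse evidence. Include bare sleeves when you score capsule frequency, thickness and collagen.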